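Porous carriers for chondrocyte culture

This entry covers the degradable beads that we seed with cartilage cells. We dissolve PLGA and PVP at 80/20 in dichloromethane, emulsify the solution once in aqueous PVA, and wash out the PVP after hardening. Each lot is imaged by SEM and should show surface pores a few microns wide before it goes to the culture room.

1. Measure out polymer solution equal to 2% of the bath volume, which is 1 mL for 50 mL. This matters most, because pore size peaks around 2–2.5%. Staying below dichloromethane's water solubility, roughly 1–1.5%, seems a sensible way to trap PVP, but expect submicron pores at 1%. From 3% upward, pores shrink or vanish.
2. Use 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 200 g/L total, since other grades or concentrations may move the peak.
3. Inject into 0.5% w/v PVA and homogenize for one minute at 10,000–13,000 rpm to form droplets.
4. Evaporate overnight at room temperature to harden them, freeze-dry, and wash to empty the pores.
5. Measure pores on several beads, and run FTIR to confirm that the PVP is gone.
6. If pores are fine, prepare lots at 1.5%, 2%, 2.5% and 3% before altering anything else, because too little and too much oil can look alike. The range rests on limited evidence, so repeat this check whenever polymers, concentration, mixing or evaporation change.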